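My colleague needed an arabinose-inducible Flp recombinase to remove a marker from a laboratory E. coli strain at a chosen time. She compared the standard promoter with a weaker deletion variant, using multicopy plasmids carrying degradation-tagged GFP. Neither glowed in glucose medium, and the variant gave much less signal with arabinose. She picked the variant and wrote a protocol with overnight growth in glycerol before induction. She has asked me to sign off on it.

I would hold off, because she has not measured either promoter during growth in glycerol. Glucose adds catabolite repression and can make a leaky construct look silent. Her degradation tag conceals faint expression, and plasmid copy number confounds the comparison.

Low induced output is no substitute for that measurement, since deletions can damage repression too. In yeast, GALL is around 50 times weaker than GAL1 yet leaks more in raffinose, probably through losing one of the paired Gal4 sites required for full Gal80 repression. Whether her variant has a similar fault is unknown.

She should integrate one verified copy of each promoter driving stable GFP and read steady-state fluorescence in every pre-induction medium, especially glycerol. After subtracting reporter-free cells grown alongside, she should divide each value by the corrected signal of the fully induced standard promoter. The tightest candidate wins, provided tagged GFP shows adequate speed, strength and uniformity in single cells.

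Finally, she should score marker loss in the actual Flp strain after the overnight culture and in an uninduced endpoint control. Rare excisions can accumulate without visible fluorescence.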